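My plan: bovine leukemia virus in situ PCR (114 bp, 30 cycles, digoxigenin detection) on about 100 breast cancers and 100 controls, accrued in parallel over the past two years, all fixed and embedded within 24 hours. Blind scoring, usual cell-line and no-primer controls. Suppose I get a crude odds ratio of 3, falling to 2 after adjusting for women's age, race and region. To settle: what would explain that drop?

In situ PCR amplifies viral DNA within the section, and the digoxigenin signal classifies each woman as positive or negative. The crude odds ratio compares those calls across all cases and controls. The adjusted ratio uses the same calls but compares women of similar age, race and region. It falls when cases are concentrated in groups that are more often positive regardless of cancer.

Could block condition contribute? DNA detection can suffer with delayed fixation or long storage, but both groups were collected in parallel over two years and processed within 24 hours, and a 114 bp target tolerates fragmentation well. There is no meaningful difference in storage for the adjustment to be picking up.

The explanation is ordinary confounding, with age the likeliest contributor. Women with breast cancer tend to be older than women supplying noncancerous tissue, and older women have had longer to acquire the virus. Race or region would contribute if they differ between groups and also track exposure, for example through diet.

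On the log scale, the estimate falls from about 1.10 to 0.69, so adjustment removes roughly a third of the crude association. To find the variable responsible, tabulate each against case status and against positivity among controls. Then add them to the logistic model singly and together, using the same women throughout and keeping age continuous. If age alone takes the ratio close to 2, it accounts for most of the drop.

Report 2 as the main estimate, with the crude value alongside. With 100 women per group and moderately common positivity, its 95% interval would be roughly 1.1 to 3.8. Part of the original association reflected who was in each group, and what remains is an imprecise doubling of the odds, which does not by itself establish causation.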